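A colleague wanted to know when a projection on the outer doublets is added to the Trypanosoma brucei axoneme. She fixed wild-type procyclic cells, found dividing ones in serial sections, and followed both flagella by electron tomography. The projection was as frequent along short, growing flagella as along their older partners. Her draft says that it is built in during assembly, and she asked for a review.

Her conclusion is sound. A match between old and new flagella needs more checking when it comes from a C-terminal fusion. Such tagging can make a late protein arrive early at the correct location, possibly by replacing its 3′ untranslated region or disturbing its interactions. She examined wild-type cells, however, so no construct could have shifted the timing. Seeing the structure directly is already the tag-free evidence that would settle such a doubt. She should report projections per unit length for each flagellum and keep her sentence as written.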